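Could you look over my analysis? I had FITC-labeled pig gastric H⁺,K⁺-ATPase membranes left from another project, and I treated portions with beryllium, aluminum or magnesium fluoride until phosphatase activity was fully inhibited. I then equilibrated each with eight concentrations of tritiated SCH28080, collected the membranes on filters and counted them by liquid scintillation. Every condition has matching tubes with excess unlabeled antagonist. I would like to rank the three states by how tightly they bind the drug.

Go ahead and rank all three. Aluminum fluoride causes trouble on this preparation when the measurement is FITC fluorescence, because it can dim the dye nonspecifically and mimic a conformational change. Your signal comes from tritium on a filter, so the brightness of the attached dye plays no part.

1. For each state and concentration, subtract the counts obtained with excess unlabeled antagonist from the total counts.
2. Convert the difference to picomoles per milligram, using the counting efficiency, specific activity and amount of protein.
3. Calculate the free antagonist concentration, L, allowing for depletion if more than about a tenth is bound.
4. Fit specific binding to B = Bmax × L/(Kd + L), separately for each state.
5. Compare Kd values and their confidence intervals across independent preparations. The lowest Kd marks the tightest binding.

Check that each curve approaches saturation, since Kd and Bmax are otherwise hard to separate. Where binding is too weak to level off, report a lower bound on Kd. The aluminum fluoride curve needs no special treatment.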